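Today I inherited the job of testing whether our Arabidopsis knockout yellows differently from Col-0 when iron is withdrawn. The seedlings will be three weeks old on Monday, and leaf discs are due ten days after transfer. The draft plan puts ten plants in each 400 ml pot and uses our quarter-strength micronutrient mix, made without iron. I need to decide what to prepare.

I should use one plant per pot and restore manganese and zinc to full Hoagland strength. Iron-starved roots import these metals through their induced uptake machinery, which apparently accounts for some of the chlorosis. Ten plants sharing quarter-strength mix would each get a fortieth of the supply, so both genotypes might stay too green to tell apart.

I will find more pots and give both lines, with and without iron, 400 ml per plant. Since the knockout's response is unknown, I will also check chlorophyll in spare seedlings at a few densities.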